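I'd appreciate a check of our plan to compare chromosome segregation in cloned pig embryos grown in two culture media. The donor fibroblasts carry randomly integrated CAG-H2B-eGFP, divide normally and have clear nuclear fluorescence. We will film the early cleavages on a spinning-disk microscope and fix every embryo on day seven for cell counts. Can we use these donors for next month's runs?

Yes, you can use them. This construct becomes a worry when it is used to raise pigs, because animals that seem healthy at birth can develop severe neurodegeneration three to five months later. An excess of the histone fusion is the likely, though unconfirmed, reason. For a breeding herd, I would choose the weaker expression of a heterozygous IRES-H2B-eGFP knock-in in the ACTB 3′ untranslated region.

Your embryos are all fixed on day seven, before any nervous system exists, so that disease cannot arise and rebuilding the donors would only delay you. Run the comparison in the ordinary way.

1. Use one donor colony with a normal karyotype, at a similar passage throughout.
2. Divide each batch of reconstructed embryos randomly between the media, and repeat over several oocyte collections.
3. Image both groups identically, with the lowest light exposure that resolves chromosomes.
4. Include unimaged embryos and embryos from unlabeled donors as routine checks on cleavage and blastocyst formation.
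5. Score lagging chromosomes and micronuclei blind to medium, and account for batch in the analysis.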